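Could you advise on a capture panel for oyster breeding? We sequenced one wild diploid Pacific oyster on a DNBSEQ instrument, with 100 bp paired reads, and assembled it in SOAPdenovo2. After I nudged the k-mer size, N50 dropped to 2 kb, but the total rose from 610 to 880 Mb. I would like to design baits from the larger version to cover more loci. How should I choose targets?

Your assembly grew as it fragmented. In an animal this heterozygous, that suggests redundant allelic pieces, with real loci probably lost too. Discarding short contigs won't recover them.

Estimate haploid size and heterozygosity from raw k-mers. Map the reads to both versions, remove duplicates, and calculate depth and SNPs per base. Surplus length with both values below expectation indicates expansion, because reads divide between alleles. Try adjacent settings and design from a contiguous assembly matching the estimates. Avoid targets with unusually high depth and heterozygosity, which may be collapsed paralogs.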